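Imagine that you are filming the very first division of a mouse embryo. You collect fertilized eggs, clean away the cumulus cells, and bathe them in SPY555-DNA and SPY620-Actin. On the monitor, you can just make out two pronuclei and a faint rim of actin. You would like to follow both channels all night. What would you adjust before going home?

Most of you reached for the laser, and some for more dye. Either can upset mitosis. Look first at the zona pellucida. It is porous and these probes are small, so it seems harmless, but removing it reportedly gives far brighter zygotes.

So, before staining, watch the embryos in acid Tyrode's until the zona just dissolves, and immediately wash them gently through KSOM. Give them ninety minutes in the incubator, without oil, with the DNA probe at 1:1,000 and the actin probe at 1:2,000. Mount them with each probe at 1:1,500, and add oil last.

Now set your exposure afresh, because what suited those faint embryos may saturate these. Keep unstained, zona-free controls to see whether the acid affects cleavage.

How much will you gain? We have only one laboratory's description, for mouse zygotes, and the acid itself might be responsible. Find out by staining siblings with and without the zona, imaging them identically below saturation, and taking the ratio of their background-subtracted signals.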